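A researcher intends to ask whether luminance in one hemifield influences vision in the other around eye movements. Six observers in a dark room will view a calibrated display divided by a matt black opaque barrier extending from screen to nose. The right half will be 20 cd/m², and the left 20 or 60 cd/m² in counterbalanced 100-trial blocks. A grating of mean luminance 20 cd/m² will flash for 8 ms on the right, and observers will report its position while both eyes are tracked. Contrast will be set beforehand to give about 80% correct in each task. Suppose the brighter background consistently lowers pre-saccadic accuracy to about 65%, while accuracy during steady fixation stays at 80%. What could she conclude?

The relevant comparison is between two tasks that start at the same accuracy and receive the same luminance change, with only the pre-saccadic task deteriorating.

Light could leak around the barrier or scatter from it, veiling the grating. The brighter field will also constrict both pupils, slightly dimming the retinal image of the right half. Either effect would need to reduce visibility substantially to take accuracy from 80% to 65%. Both would also operate during fixation, where performance is equally far from ceiling and does not change. Since the flash precedes the movement, viewing geometry is essentially the same in both tasks. These optical explanations are therefore unlikely.

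The barrier does something besides blocking stray light: by reaching the nose, it largely gives each eye its own half of the display. With gaze near the divide, the halves still occupy opposite hemifields, but the manipulation also crosses between eyes. This argues further against scatter within one eye or a local retinal interaction, although it leaves open whether the effect would be equally large within a single eye.

Brightness might also alter saccade latency, or shift the tracker's estimates through pupil size. Because suppression deepens rapidly before a saccade, flashes would be harder to see if they fell systematically closer to its onset. That would probably require a shift of roughly ten milliseconds or more, which a threefold change in the opposite background is not especially likely to produce. The eye records allow comparison at matched flash-to-saccade intervals and gaze positions.

She could reasonably conclude that higher luminance in the opposite hemifield reduces visual sensitivity specifically before saccades, consistent with a neural influence that strengthens pre-saccadic suppression. The conclusion applies to this divided viewing arrangement and does not identify the pathway or separate transfer between hemifields from transfer between eyes.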